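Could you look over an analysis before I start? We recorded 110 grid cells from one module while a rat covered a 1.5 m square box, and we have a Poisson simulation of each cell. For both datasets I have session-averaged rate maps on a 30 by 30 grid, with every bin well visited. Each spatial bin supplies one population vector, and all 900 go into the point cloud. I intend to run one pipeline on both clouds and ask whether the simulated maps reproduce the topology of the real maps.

Your single pipeline is appropriate. Comparisons like this can mislead when individual time points are subsampled, because keeping high-activity moments favors recordings and drawing random moments favors non-oscillating Poisson cells. Your vectors are session averages, and you keep them all, so there is no selection of moments to tilt the result.

Smooth and normalize the two sets of maps identically, project each onto six principal components, and compute persistent homology through H2 on all 900 points. Look for two long H1 bars and one long H2 bar that overlap in scale.

To measure resemblance, make a reference from the recorded barcode by retaining those three bars and shortening the rest to their dimension's minimum length. Divide each barcode, including the reference, by its largest difference in births or deaths between bars. Then take one minus the bottleneck distance to the reference, separately for H1 and H2.

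Use shuffled maps to establish chance, and regenerate the simulation about 20 times for its spread. State your conclusion as one about the averaged maps.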